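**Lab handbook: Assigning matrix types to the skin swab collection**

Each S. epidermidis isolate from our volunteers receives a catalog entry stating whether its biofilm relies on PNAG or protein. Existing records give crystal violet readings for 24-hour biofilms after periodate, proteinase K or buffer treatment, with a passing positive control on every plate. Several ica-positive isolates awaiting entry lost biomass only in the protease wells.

For these isolates, the sole evidence against PNAG is periodate resistance, which PNAG-dependent biofilms can also show on plates that pass.

1. Incubate fresh, washed biofilms with 20 µg/ml dispersin B for 30 minutes at 30°C, because it cuts PNAG itself.
2. Stain and compare with buffer wells, since handling alone dislodges cells.
3. Enter "mixed" if both enzymes cause losses exceeding replicate scatter, because protein and PNAG can be required together.
4. Repeat periodate alongside to learn whether it misleads here, as resistance varies between laboratories and is absent in some.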